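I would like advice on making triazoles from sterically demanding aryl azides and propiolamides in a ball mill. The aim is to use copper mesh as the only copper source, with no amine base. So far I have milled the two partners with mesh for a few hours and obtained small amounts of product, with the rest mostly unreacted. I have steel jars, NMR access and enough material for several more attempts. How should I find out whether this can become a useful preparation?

Put one equivalent of sodium ascorbate in the jar, and then give the reaction 6–8 h. It is natural to skip a reductant when starting from copper metal, but with bulky partners it can make about a threefold difference early on. Longer milling can then double the yield or better. Your attempts so far may therefore say little about what mesh can achieve.

Before loading, establish that each azide tolerates heat and impact. It must be free of sodium azide, which gives explosive products with both copper and dichloromethane.

Rinse the mesh successively in 1 M HCl, water and acetone, then dry it and snip it into 5 mm squares. Charge a 1.5 mL steel jar with five 3 mm balls, 0.025 mmol alkyne, 0.0375 mmol azide, 5.0 mg sodium ascorbate and eight times the alkyne's mass of mesh. Moisten with about 0.23 µL dichloromethane per milligram of total solids, mesh included. If you need strictly neat conditions, test those separately. Make up a twin jar lacking only ascorbate.

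Run both at 30 Hz. At 3, 6 and 8 h, measure conversion against an NMR internal standard, and carry on for as long as it improves. Etched mesh is a qualitative sign of activation. Ascorbate might liberate Cu(I) from the oxide layer and hold it in that state, but the mechanism is unsettled.

Recover the mixture in dichloromethane, wash with 1 M HCl, water and brine, and purify by chromatography.

If you benchmark against a copper salt, use matching times, since a good eight-hour yield does not show that mesh is faster. For more material, move up gradually in a larger, shielded jar and redo the time course, because larger scales are untested.

The evidence is sparse and the copper loading has not been optimized, so rely on your twin jars. Smaller substrates or copper vessels may work quickly without ascorbate.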